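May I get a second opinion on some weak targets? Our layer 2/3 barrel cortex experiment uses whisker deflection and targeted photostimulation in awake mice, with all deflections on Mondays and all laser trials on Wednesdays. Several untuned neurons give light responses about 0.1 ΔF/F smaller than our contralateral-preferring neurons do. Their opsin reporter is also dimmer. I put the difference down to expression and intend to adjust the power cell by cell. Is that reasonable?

Yes, go ahead. A similar gap can come from sensory inhibition when light and deflection coincide, because untuned and ipsilateral-preferring cells then fall below their summed responses while well-driven cells add about linearly. Your stimuli are two days apart, so that cannot explain these data, and the dim reporter makes expression the sensible first explanation.

Check that each spot is centred, measure responses at a few powers within your safe range, and choose the lowest that reaches your desired amplitude. Replace any cells that stay weak. You need no correction for tuning.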